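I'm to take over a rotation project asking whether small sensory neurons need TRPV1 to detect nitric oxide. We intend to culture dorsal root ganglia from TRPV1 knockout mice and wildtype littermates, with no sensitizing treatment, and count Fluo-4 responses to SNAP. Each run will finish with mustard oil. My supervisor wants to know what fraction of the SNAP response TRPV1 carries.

These traces will have two sources. TRPV1 produces calcium rises within about a minute, and TRPA1 produces later ones. I'd naturally expect the knockout to keep the late group, but in this preparation it loses almost all of both. Simple subtraction would hand TRPV1 nearly everything. Our mustard oil finish would falsely reassure me, because many knockout cells still answer to it.

So I need TRPV1 switched off briefly in cells that grew up with it. I'll put 1 µM BCTC on wildtype coverslips three minutes early and keep it there through five minutes of 3 mM SNAP. Around two thirds of the late responders should remain. A capsaicin challenge will tell me whether the block is complete.

The picture changes between labs and agonists, so our first cultures will compare untreated, blocked and knockout cells on peak height as well as counts. I'll estimate TRPV1's fraction from what BCTC removes, and list anything lost only in the knockout as a separate effect of deletion.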